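Nicking DNA on both sides of a yeast gene array is meant to add copies of the gene. Two strong nicks would seem best, yet they can yield fewer copies than a strong nick with a weaker partner, possibly because breaks at both ends at once prevent useful repair.

Milling the powder for premixed magnesium phosphate bone cement likewise seems a way to get more struvite, its water-rich product. Fine powder instead gives mostly a drier mineral, probably because tight pores and a hardened skin keep water out.

The mechanisms differ, but in both cases the most forceful option lies past the optimum.

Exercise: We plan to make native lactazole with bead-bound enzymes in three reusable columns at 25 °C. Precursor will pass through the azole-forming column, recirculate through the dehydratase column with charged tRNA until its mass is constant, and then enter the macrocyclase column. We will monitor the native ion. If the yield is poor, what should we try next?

Solution: Recirculation to a constant mass corresponds to the second strong nick or the finest powder. It may carry the peptide beyond the wanted state, into a product that our monitoring misses. Low yield would then look like weak enzyme, and extra passes would not help.

In solution, azoles do not halt dehydration. Without macrocyclase, all five free serines react and the final product is 18 Da light. Unlike the cement, though, this may call for more than easing off: supplying dehydratase and macrocyclase together after the azoles gives a product 18 Da heavy. Beads may behave differently, so first check whether the dehydratase column removes 90 Da instead of 72. Then mix all the beads in one bed, and compare it with a soluble reaction containing every enzyme from the start at 1–2 µM. Search both for the native mass and ±18 Da.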